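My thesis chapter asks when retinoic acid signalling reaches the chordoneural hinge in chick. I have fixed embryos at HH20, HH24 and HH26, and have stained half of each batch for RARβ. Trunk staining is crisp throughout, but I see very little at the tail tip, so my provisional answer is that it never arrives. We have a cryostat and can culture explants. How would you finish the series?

Change the readout before settling on that answer. RARβ underreports signalling in the late tailbud, which by about HH24 makes and releases retinoic acid. Crisp trunk staining confirms your probe but cannot establish that the gene responds in the hinge. Crabp2 reveals the activity there. Its response elements are DR1/DR2 rather than DR5, although that explanation for the difference is unproven.

1. Make an antisense Crabp2 probe from the roughly 414-base coding region with short flanks. Check that the template is not Crabp1.
2. Hybridise your remaining embryos, reserving stage-matched siblings for Raldh2 and Cyp26a to locate synthesis and degradation. Keep RARβ for comparison.
3. Cut medial sagittal, lateral sagittal and transverse sections. Score mesoderm progenitors, neural hinge and notochord hinge separately.
4. Compare with the expected progression. At HH20, Crabp2 should mark mesoderm progenitors but spare the hinge. By HH24 it should reach the neural hinge and the most medial progenitors, with a few distal notochord cells following by HH26.
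5. Test whether this staining depends on retinoic acid, which is the control that matters most. Culture matched HH19-22 tailbuds for 24 hours with vehicle, with RAR and RXR antagonists at 5 µM, or with the synthesis inhibitor disulfiram at 1-10 µM. Both treatments should reduce Crabp2. Allow several explants per condition, since about a quarter may show no clear fall with antagonists.
6. Include a group given 100 nM all-trans retinoic acid, which should increase staining. Induction alone cannot show what drives normal expression.
7. Develop all the explant stains together, and date the arrival of signalling from Crabp2 once you have seen it fall under inhibition.

The support for this approach is qualitative and comes from small samples, so show your own controls. Do not convert colour into concentration, and remember that Crabp2 may miss some responding cells as well.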